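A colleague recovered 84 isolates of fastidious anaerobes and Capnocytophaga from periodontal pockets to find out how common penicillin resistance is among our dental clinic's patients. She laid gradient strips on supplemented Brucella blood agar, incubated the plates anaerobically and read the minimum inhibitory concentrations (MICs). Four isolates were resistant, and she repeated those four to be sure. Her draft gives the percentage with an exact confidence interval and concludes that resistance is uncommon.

The conclusion rests on the 80 isolates she did not recheck. In these organisms, strips tend to read penicillin MICs too low and may miss something like half of the resistance. Repeating the resistant results cannot uncover those misses, and the confidence interval covers only sampling error.

She should retest the 80, or a random sample of them, by reference agar dilution, along with the four resistant isolates. Both methods must use the same breakpoint. If she retests everything, she reports the agar dilution rate. If she samples, she reports p + (1 − p)q, where p is the fraction of all 84 that were strip-resistant and confirmed, and q is the fraction of retested strip-susceptible isolates that prove resistant.

Simply doubling her figure would be unsound, because the size of the shortfall rests on thin evidence and may differ between genera. Until the retesting is done, the draft should label the rate as strip-based and say that susceptible results were unconfirmed, so the true frequency may be substantially higher.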